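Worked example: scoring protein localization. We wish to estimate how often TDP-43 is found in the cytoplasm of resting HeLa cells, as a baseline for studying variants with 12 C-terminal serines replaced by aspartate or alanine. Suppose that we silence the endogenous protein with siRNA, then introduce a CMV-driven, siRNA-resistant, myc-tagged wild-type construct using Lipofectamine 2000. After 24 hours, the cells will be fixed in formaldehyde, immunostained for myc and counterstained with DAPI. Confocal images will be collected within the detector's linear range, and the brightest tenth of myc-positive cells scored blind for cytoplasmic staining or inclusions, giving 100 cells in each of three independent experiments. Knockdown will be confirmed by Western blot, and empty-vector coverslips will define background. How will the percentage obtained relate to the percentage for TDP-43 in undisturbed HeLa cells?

It helps to follow the protein from plasmid to score. Lipofection delivers very different plasmid doses to different cells, and CMV drives strong expression from them. Endogenous TDP-43 limits its own production through its 3′ UTR, which a typical cDNA construct lacks. Knockdown removes the native protein but places no ceiling on the replacement.

The new protein is imported into the nucleus, where RNA binding helps keep it soluble and retained. As levels rise, more remains unbound, leaks into the cytoplasm or forms inclusions. Even with an unchanged nuclear-to-cytoplasmic ratio, a brighter cell is more likely to show cytoplasmic staining above background. Some of the highest expressers may die and detach, but that is unlikely to cancel these effects by 24 hours.

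You then discard nine tenths of the positive cells and keep those most affected. This would be harmless if they expressed near-native amounts, but as a rough estimate they will carry several times to more than ten times as much. The Western blot averages over cells, the empty vector defines only background, and linear imaging faithfully records the excess, so none reveals the bias.

Your percentage will most likely overestimate the value in undisturbed HeLa cells, where TDP-43 is predominantly nuclear and inclusions are rare. That inflated baseline could also obscure differences between variants. Measure the true baseline by staining endogenous TDP-43 in untreated cells. For the variants, use titrated inducible expression, or select cells whose total TDP-43 staining matches untreated cells, and compare nuclear-to-cytoplasmic ratios at matched expression.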